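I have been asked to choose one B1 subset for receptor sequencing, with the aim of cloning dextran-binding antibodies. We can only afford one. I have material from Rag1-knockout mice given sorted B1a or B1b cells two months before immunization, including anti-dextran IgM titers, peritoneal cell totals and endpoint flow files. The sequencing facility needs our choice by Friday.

Choosing by group titer could waste our budget. B1a recipients may now carry B1b cells too, and normalizing to all B cells would conceal their contribution. I will gate B1 cells without CD5, split them by CD5, and multiply each subset's fraction of live cells by that mouse's live lavage total. Then I will plot anti-dextran IgM against each count, favoring a subset only if it tracks titers within groups better than total B1 number does. Reports of such mixing are few and inconsistent, so I must check our animals before ordering.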